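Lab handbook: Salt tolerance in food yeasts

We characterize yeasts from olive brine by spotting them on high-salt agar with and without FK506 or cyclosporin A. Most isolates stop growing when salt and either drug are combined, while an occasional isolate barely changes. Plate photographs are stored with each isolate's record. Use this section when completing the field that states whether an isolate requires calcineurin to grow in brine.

A drug's effect reflects both how much a cell needs the target and how completely the target is blocked. Despite using different binding proteins, both drugs can leave calcineurin working in a tolerant isolate, so expect a stronger defect from deletion.

1. Delete calcineurin twice independently in tolerant and sensitive backgrounds, ideally complementing at the native locus, to exclude unrelated mutations.
2. Spot fivefold dilutions with and without salt on vehicle and each drug, because general sickness must be allowed for.
3. Compare drug-free mutant and parent, since this avoids relying on inhibition. Each lost spot represents about fivefold.
4. Inspect the drug plates. A treated parent outgrowing its untreated mutant suggests partial inhibition, while drug damage to mutants suggests other targets.
5. Transfer stalled cells to ordinary medium, because recovery distinguishes arrest from death.
6. Rank backgrounds in triplicate shaken cultures, with and without salt, for up to 96 hours, because a mutant's lead on agar may vanish in broth.

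This reasoning comes from limited evidence on heat stress, so verify it for each isolate.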